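Sixteen clusters of simulated probe molecules is the score at which the program FTMap calls a pocket promising for drugs. That number comes from soluble proteins. Carry it over to membrane receptors and you reject many real regulatory pockets, probably because other sites draw off the limited probes and neighbouring spots split the remainder.

Maize geneticists meet similar trouble when tracing a mutation that restores pollen fertility. Insist that every fertile descendant carry it, and you can eliminate the right gene, because each cross also selects new restoring mutations elsewhere. In both fields, a sensible entry requirement excludes true cases before anybody examines them.

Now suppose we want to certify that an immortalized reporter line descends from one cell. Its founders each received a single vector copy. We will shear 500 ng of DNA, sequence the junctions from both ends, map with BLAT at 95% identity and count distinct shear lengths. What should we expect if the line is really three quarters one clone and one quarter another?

Our entry requirement is the identity score, and our atypical candidate is a clone whose flanking DNA disagrees with the reference. Its reads share that flank, so they stand or fall together. Usually both clones will pass. But a 95% cutoff can wipe out a real site, probably for this reason, and if either clone goes, we certify a mixture as pure.

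Even when both pass, expect the larger to read low. The parallels won't tell you that: big clones run out of distinct shear lengths, and statistical correction doesn't fully restore them.

So use BWA-MEM with no whole-read cutoff, and filter on mapping quality, three exact genomic bases at the junction and 60 aligned bases. Count unique molecular identifiers added in the linker, or failing that, check raw reads. Before certifying anything, run known clones and a 75% mixture, and inspect each for dropout.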